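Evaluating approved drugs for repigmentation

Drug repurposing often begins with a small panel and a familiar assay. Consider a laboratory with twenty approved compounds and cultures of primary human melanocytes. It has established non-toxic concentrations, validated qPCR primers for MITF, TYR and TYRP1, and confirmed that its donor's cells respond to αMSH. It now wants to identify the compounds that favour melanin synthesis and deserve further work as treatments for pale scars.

Comparing each drug with vehicle finds direct inducers, but it can miss drugs that amplify the signals keratinocytes normally provide. Purified melanocytes have lost those neighbours. A successful positive control offers no protection, since it delivers its own signal. The remedy is to prime the cells with too little αMSH to act alone.

1. Establish the priming dose, on which everything else depends. Check the medium for stimulants such as pituitary extract, then titrate αMSH over roughly 0.02 to 20 nM in the actual assay medium. Take the highest dose at which transcripts, tyrosinase activity and melanin remain basal. Full stimulation can conceal amplification.
2. Prepare vehicle, priming alone, a 20 nM αMSH positive control, and several concentrations of each drug with and without priming. Equalize the solvent.
3. Apply drug and hormone together in phenol red-free medium, and collect RNA after 72 hours.
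4. Inspect the controls. Reduce the priming dose if it has raised the baseline. The positive control should increase MITF and TYR, although TYRP1 may stay flat.
5. Compute ΔCt as target Ct minus reference Ct. Obtain ΔΔCt by subtracting the mean ΔCt of priming alone for primed samples, or of vehicle for unprimed samples. Fold change is 2^(−ΔΔCt). Assess dependence on priming from the drug-by-αMSH interaction in a two-way ANOVA on ΔCt.
6. Confirm dose-dependent hits in primed cells. Read L-DOPA oxidation at 475 nm and cellular and secreted melanin at 405 nm, subtract drug blanks, and normalize to protein.

A drug active only in primed cells is a potentiator. Keratinocyte co-culture offers a second test, though it may be less sensitive.

This approach rests on limited evidence in mouse melanoma cells, where 0.2 nM is the starting guess and dependence on priming is documented only for transcripts. Check dose and timing for each donor, and include unprimed wells in the pigment assays. A hit does not demonstrate benefit in human skin.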